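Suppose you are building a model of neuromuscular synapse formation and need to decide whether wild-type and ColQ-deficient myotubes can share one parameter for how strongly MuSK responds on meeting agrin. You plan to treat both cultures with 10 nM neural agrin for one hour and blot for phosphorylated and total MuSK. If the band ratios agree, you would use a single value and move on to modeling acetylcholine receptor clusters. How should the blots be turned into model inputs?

A shared parameter taken from matching ratios would wrongly assume that both cultures offer agrin the same amount of MuSK. Cultured ColQ-deficient myotubes contain a normal total but carry roughly 40% less on the surface.

To see the consequence, let T be total MuSK, S the surface amount before stimulation, and P the agrin-induced phosphorylation, each relative to wild type. Agrin reaches only the surface, so define the response per accessible receptor as A = P/S. Lysis mixes surface and internal receptors, and the blot therefore delivers

R = P/T = A × S/T.

When total receptor is unchanged, T = 1, which leaves

R = A × S, and so A = R/S.

R is a product, and a fall in one factor can conceal a rise in the other. If R were 1 and S were 0.6, A would be about 1.7. You need a separate measurement of S to tell them apart.

1. Obtain R from the agrin-treated dishes.
2. Grow parallel dishes of both genotypes without agrin, since activation can cause internalization.
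3. Treat those intact cells with a biotinylation reagent that cannot cross membranes. Lyse them, keep an input sample, and collect labeled proteins with streptavidin.
4. Blot for MuSK and its coreceptor LRP4, normalizing to captured transferrin receptor. The MuSK value relative to wild type is S.
5. Confirm from the inputs that T is unchanged, then calculate R/S.

Expect A to be substantially higher without ColQ. It is an index assembled from separate dishes, and it does not prove that ColQ regulates MuSK directly. Nor should it drive the model's output alone, because agrin-induced clustering is slightly lower in deficient myotubes, closer to R.

Give each genotype its own S and A, report them with R, and keep overall phosphorylation in the clustering stage of the model.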